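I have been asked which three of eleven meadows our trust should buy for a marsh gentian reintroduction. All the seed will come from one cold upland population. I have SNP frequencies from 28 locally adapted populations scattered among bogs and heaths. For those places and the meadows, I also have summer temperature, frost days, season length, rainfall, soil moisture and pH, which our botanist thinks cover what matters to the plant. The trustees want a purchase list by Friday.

The purchase depends on ranking establishment prospects, so I need a geometric genomic offset for each meadow. My instinct is to put everything into one latent factor mixed model (LFMM). But temperature, frost and season length move together, and 28 populations can hardly tell their effects apart. In patchy country, those noisy coefficients could rank meadows worse than plain environmental distance would. Since the drivers are probably on my list, I will fit each variable alone. That counts shared effects repeatedly, but is likely the smaller error.

I will standardize the variables, scale the meadows identically, and choose K from a genetic PCA. Using all SNPs passing quality and frequency filters, I will run LEA's `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` six times and bind the columns into B. With L SNPs and meadow-minus-source differences d, the offset is dᵀBᵀBd/L, cross terms included. The lowest three make my list.

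Only simulations support this choice, so I will drop each population in turn, compare against squared Euclidean distance, and flag any purchase that changes.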